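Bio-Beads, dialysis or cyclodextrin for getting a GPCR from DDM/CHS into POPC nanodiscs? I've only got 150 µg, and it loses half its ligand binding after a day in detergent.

I'd use cyclodextrin. It gets the receptor into lipid in an hour or two, with no beads to adsorb your 150 µg. Its main drawback is that it also binds sterols, so it can strip CHS.

Keep a stabilising ligand present throughout. Mix receptor, MSP1D1 and cholate-solubilised POPC at about 1:20:1,100 for 30 minutes on ice. Add methyl-β-cyclodextrin in three portions over another 30 minutes, starting at roughly 1.5 moles per mole of total detergent, including cholate. After an hour, spin, capture by the receptor's tag to remove empty discs and cyclodextrin, and run SEC that day.

Work out the lowest effective dose on empty discs in the same DDM/CHS buffer before thawing any receptor. If their peak is low and broad, try a single addition with 10 to 15 minutes at 20 or 30 °C, then chill, since cyclodextrin can assemble discs poorly in the cold even with fluid lipids. That may not hold for DDM and POPC, and your receptor is fragile, so take the coolest condition giving a sharp peak. Then pilot 10 to 15 µg and compare binding with the starting material.

As for the alternatives:

- Bio-Beads are better if your receptor depends on cholesterol or loses binding in the pilot. Use about 0.5 g/ml of damp beads, added in portions over 3 to 4 hours at 4 °C, include about 10% cholesterol or CHS in the lipid, and rinse the beads to recover the sample.
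- Dialysis is the one to skip, because DDM's low CMC means removal takes days.

Choose a ligand that washes out readily if you need binding assays afterwards.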